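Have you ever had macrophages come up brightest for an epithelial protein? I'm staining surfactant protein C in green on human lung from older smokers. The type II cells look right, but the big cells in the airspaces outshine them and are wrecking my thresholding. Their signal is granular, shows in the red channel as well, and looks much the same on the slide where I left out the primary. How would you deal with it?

This is a classic problem in smokers' lung, where alveolar macrophages are packed with autofluorescent pigment. Granular signal in both channels that persists without primary fits that very well.

I would move surfactant protein C to a far-red dye such as Alexa Fluor 647, where autofluorescence is usually weaker, and add a quencher. After the secondary, apply filtered 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes, rinse in PBS without detergent, and use an aqueous mountant. Sudan Black can add far-red background, so TrueBlack is the better choice if you have it. Try a spare section first to check that the type II signal survives.

Leave the green channel empty and image it to make a macrophage mask. You can do the same with your existing images if red holds no other stain: threshold on red, expand the mask slightly, and exclude those regions before thresholding green.

If too much remains, use spectral unmixing with an unstained section as the reference, or count only cells with TTF-1 positive nuclei. That also excludes macrophages that have swallowed real surfactant.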